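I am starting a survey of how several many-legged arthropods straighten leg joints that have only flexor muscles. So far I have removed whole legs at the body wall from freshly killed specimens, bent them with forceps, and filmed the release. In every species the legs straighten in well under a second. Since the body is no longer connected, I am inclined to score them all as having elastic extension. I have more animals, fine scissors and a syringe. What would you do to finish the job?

A detached leg can still be a working hydraulic system. Where the coxa, its basal segment, narrows strongly, hemolymph may stay inside with no clamp or clot. Bending pressurizes that fluid, and the pressure straightens the leg on release. Your species could therefore look identical for different reasons, and each needs the following series.

1. Kill the animals with ethyl acetate vapor and work promptly in buffered saline. This leaves muscles flaccid, whereas ethanol fixation shortens them. Film comparable bends throughout.

2. Test an attached leg, both with and without trunk pressure raised by gently injecting saline. This shows what the body can contribute.

3. Detach the leg with its coxa undamaged and look at the width of the opening. Bend it repeatedly, numbering the trials, because a steady loss of speed may mean fluid is escaping. Fast extension here shows only that the trunk is unnecessary.

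4. Take off the coxa and retest. A hydraulic leg may slow abruptly, from a fraction of a second to several seconds.

5. Free a single joint by cutting halfway along each adjoining segment, and leave both ends open. Brisk extension now supports elasticity.

6. If that joint extends, cut its ventral membrane without harming the dorsal hinge. If extension disappears, the membrane is the likely spring.

Steps 4 and 5 decide your scores. Where the leg slows sharply and the isolated joint stays bent, write that extension is probably driven mainly by hemolymph pressure generated within the leg during flexion. Your present films justify only "passive extension independent of trunk pressure," with local pressure as the likely explanation pending those cuts.

This approach rests on few animals and no direct pressure readings. Timing cannot apportion force between mechanisms, and scissors injure tissue, so confirm important cases by measuring joint torque over a range of angles at set pressures. Living animals may also use trunk pressure or press their leg tips against the ground.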